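Counting a copying enzyme's stops and errors is meant to reveal how much RNA carries the modification m1A. A calibration made on short synthetic templates can understate native methylation, possibly because folding changes how often the enzyme copies correctly.

Similarly, forecasts based on HIV antibodies can overstate how readily macaques will reject other antibodies delivered by gene therapy, possibly because the HIV ones are unusually mutated. Each prediction mistakes its reference material for a universal standard.

Exercise.

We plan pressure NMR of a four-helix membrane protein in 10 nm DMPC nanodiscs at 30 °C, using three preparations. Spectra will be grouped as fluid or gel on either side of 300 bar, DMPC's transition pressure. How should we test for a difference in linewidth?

Solution. The groups depend on a cutoff from another kind of sample, which builds in that sample's behaviour. Pure lipid stands where the synthetic templates and HIV antibodies stood. If this protein delays gelation, fluid spectra will enter the gel group and dilute any difference.

A small β-barrel in such discs delays it by 600–650 bar, worth roughly 10 °C, probably by disordering two adjacent lipid shells. For helices, the size and even the sign need checking. Record acyl-chain proton intensity in loaded and empty discs every 100 bar, waiting 15 minutes each time. Group spectra by the loaded discs' inflection, then compare linewidths within each preparation.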